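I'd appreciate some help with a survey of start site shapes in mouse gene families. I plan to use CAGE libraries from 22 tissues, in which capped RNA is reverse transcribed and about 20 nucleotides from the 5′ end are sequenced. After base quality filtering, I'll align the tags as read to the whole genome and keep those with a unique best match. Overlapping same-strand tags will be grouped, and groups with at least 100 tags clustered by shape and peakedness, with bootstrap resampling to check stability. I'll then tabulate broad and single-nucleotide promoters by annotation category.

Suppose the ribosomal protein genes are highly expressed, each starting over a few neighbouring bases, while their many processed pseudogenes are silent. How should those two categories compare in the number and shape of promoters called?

Aligning the tags as read is the step that matters. Reverse transcriptase frequently adds an untemplated C opposite the cap, so many CAGE tags begin with an extra G. Ribosomal protein genes start within pyrimidine tracts, so that G will usually mismatch the true locus.

Among their many processed pseudogenes, some will retain the 5′ sequence and happen to have a G immediately before the matching stretch. Such a copy can become the unique best match. With parents this highly expressed, even a small diverted share can exceed 100 tags. Because the advantage applies only to tags starting at that G, they pile up on one base.

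You should therefore expect narrow promoters at the real genes, depleted of some tags, plus a set of false promoters at silent pseudogenes, strongly enriched for the single-nucleotide shape. Their number depends on the pseudogene sequences, and bootstrapping will report them as stable because the error is systematic.

Trim or disregard the leading G when choosing the locus, remap, and flag tags that then match parent and pseudogene equally. The false peaks should largely disappear.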